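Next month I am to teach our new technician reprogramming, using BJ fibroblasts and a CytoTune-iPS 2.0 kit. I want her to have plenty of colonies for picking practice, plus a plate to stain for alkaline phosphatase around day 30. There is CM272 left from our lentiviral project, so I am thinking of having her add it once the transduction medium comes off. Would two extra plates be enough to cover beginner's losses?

The effect of CM272 on colony counts reverses with the vector. Human fibroblasts give roughly threefold more colonies with it under inducible lentivirus, and they also benefit with episomal plasmids, but BJ cells given it after CytoTune Sendai transduction give none. My trainee would feed empty plates for a month, extras included, and probably blame her technique.

So I will take the drug off her Sendai worksheet. If I want her to learn to use it, I will set a separate lentiviral exercise in which transduced cells get 200 nM for the 48 hours before doxycycline.

Is that sure to work? I can rely on omission to remove this cause of failure, and on the drug being compatible with lentivirus, though she still needs good culture technique. Pretreating and washing out before Sendai is only something to test. I would have to split a small batch between drug and vehicle and count alkaline phosphatase-positive colonies near day 30, rejecting the schedule if vehicle gave colonies and the drug gave few or none.

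Her first run will be plain Sendai.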